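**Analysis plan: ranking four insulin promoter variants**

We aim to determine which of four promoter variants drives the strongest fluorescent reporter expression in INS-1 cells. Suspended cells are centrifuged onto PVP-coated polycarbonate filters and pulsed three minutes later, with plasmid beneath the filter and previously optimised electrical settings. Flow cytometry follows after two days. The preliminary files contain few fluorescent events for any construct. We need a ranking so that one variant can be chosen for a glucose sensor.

Reporter signal reflects delivery as well as promoter strength, and delivery minutes after a spin depends heavily on the membrane surface. Centrifugation brings cells to the pores, but sealing probably requires rapid adhesion. PVP-coated, bare and even fibronectin-coated polycarbonate can admit so little plasmid that all promoters look weak. Acquiring more events will not repair that.

The preliminary files will therefore not be ranked, and we will proceed as follows.

1. Membranes will receive about 12 nm of alumina by atomic layer deposition at 90 °C, which should improve delivery dramatically.
2. We will compare these with our current filters at the three-minute delay, measuring labelled plasmid immediately. This separates entry from expression and checks guidance that rests on one cell line.
3. Once uptake is confirmed, all constructs will be delivered on alumina in three independent experiments, alongside untreated cells and cells pulsed without plasmid.
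4. We will reseed known numbers and record expression and absolute counts at 48 hours, since viability stains miss detached cells.

Variants will be ranked only where uptake and survival are comparable.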